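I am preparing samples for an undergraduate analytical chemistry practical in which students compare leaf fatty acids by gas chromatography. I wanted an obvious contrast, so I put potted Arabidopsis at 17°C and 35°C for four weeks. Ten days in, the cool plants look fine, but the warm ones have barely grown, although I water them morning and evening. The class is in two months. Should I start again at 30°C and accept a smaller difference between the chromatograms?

Try 35°C again, this time with relative humidity held at 80% or more. Arabidopsis can produce leaves for about a month even at 36°C in humid air, so your stalled tray does not show that the temperature is too high. If your cabinet runs near 60%, its air has about twice the drying power it would have at 80%. The seedlings probably cannot take up water fast enough, however often you supply it.

1. Log humidity beside the plants for a day with the heat on.
2. If it is below 80%, install a humidifier or vented lids. Measure the temperature again, because lids can trap heat.
3. Give fresh seedlings seven days at 17°C, then move them into the hot, humid cabinet.
4. Keep those conditions for 25–30 days and pick expanded leaves. Students should see much smaller 18:3 and 16:3 peaks than in the cool samples.

The exact humidity requirement is not well established. Watch for new leaves during the first ten days, while you still have time to raise it and resow.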